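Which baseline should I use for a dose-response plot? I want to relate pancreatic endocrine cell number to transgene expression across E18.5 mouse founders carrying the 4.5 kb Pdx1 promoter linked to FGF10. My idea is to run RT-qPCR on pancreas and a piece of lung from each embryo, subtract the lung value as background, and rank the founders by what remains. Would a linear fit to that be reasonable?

Change the baseline before fitting anything. Lung expresses this transgene, and around half of founders develop large, misshapen lungs, in some cases with just one lobe involved. You would be subtracting real signal, in an amount that depends on the founder and on where you cut. That can scramble your ranking.

Establish background with pancreas from nontransgenic littermates, use transgene-specific primers and no-RT controls, and normalize to stable reference genes within each sample. Picking a normal-looking transgenic lobe will not rescue the original design, because appearance does not establish that it is negative or was never exposed.

Keep E18.5, since deaths around birth could remove founders from your plot. Save all the lung lobes from each embryo individually, note enlargement and wide spacing of terminal branches, and test each by RT-PCR and in situ hybridization. Cut several levels to catch the small groups of strongly expressing cells.

Then plot endocrine cell number against normalized pancreatic expression, mark the founders with lung involvement, and choose the fit from that plot.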